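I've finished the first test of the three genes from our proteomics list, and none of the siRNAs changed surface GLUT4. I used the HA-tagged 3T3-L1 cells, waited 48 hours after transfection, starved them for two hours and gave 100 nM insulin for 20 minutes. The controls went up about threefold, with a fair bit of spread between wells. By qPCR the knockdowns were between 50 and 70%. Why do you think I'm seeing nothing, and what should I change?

My best bet is that partial knockdown and a saturating insulin dose are hiding any modest effect, especially with noisy wells. For the next run, I would make these changes:

- Wait 72 to 96 hours and blot for the proteins, which can long outlast their mRNA. Aim for at least 80% knockdown, trying other siRNAs if needed.
- Add 0.5 to 1 nM insulin alongside basal and 100 nM, to reveal changes in sensitivity.
- Use about six wells per condition, avoid plate edges, and normalise surface HA to total reporter. Check both separately too, as ratios can hide protein loss.
- Include Rab10 siRNA to show that you can detect a real effect.

Tagged GLUT4 can also miss knockdown effects despite responding normally to insulin. This may not apply to your line, so retest negatives alongside Rab10 in parental 3T3-L1 adipocytes, staining endogenous surface GLUT4 live and cold with LM048, without glucose.

If that control works and the proteins are depleted across three parental experiments, the genes may simply be dispensable here. Try knocking down any close paralogues together before dropping them.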